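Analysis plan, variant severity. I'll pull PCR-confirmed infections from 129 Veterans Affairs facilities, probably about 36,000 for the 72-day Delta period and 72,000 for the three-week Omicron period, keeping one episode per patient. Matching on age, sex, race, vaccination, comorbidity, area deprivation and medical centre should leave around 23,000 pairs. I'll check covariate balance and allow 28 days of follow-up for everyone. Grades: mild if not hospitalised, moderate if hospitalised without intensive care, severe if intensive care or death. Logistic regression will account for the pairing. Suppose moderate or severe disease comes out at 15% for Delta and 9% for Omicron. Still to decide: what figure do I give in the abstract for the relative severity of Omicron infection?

Suppose our abstract proved wrong despite perfect balance. We would look at the admission decision, because matching cannot see a changing threshold. Omicron cases arrive about seven times faster per day, so full hospitals might send home patients we then score as mild.

How much would that take? To turn 15% into 9%, hospitals would have to turn away 40% of those normally admitted, roughly 4,300 people if the rates applied across all 72,000. Some borderline patients may stay home, but people needing oxygen generally get admitted or return, and deaths count regardless. Meanwhile, incidental positives among patients admitted for other reasons push the Omicron figure upwards. Crowding is unlikely to explain much of the gap, and we can check that mortality falls too.

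Next we watch the scale. Logistic regression gives an odds ratio, roughly 0.56 from these totals, although the paired estimate may differ. Calling that 44% lower risk would overstate it, since 9 divided by 15 is 0.60.

We report that matched, PCR-confirmed patients in the Omicron period had a 40% lower risk of hospitalisation or death within 28 days: 9% versus 15%, risk ratio 0.60, with a confidence interval that accounts for pairing.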